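Rules learned from one class of things tend to assign that class's properties to the next.

In calorimetry, poly(lactic acid) that crystallises below 100 °C is assumed to take a disordered form, as the pure polymer does. Polyethylene glycol lets the ordered form grow at those temperatures, so blends get the wrong label and an inflated crystallinity.

In hospital laboratories, a wide clear zone around a norfloxacin disc marks a staphylococcus as treatable with levofloxacin. Resistant *Staphylococcus pettenkoferi* sometimes earns that label, probably because the species starts with unusually wide zones. In each case, a correct reading is wrongly translated.

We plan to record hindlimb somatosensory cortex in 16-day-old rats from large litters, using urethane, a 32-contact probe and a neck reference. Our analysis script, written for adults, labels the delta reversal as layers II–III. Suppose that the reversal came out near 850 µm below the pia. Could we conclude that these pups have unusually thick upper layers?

An indirect marker is being interpreted with another group's key, which will impose that group's meaning on it.

| Part | Polymer | Bacterium | Cortex |
|---|---|---|---|
| Marker | Temperature | Zone width | Reversal |
| Key from | Pure polymer | Genus | Adults |
| Applied to | Blend | One species | Pups |
| Wrong label | Disordered | Treatable | Layers II–III |

The script would call middle layers superficial, and so invent a thickening.

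A reversal at 850 µm is normal here. At days 14–16, delta changes sign gradually at about 750–900 µm, in layers IV–V, and is most negative in layer VI. Adults reverse near 400 µm and peak in V. The layers are similarly thick, but the pups' middle-layer synaptic currents are still weak, so adult landmarks cannot be copied or rescaled. Assign layers from marked tracks, dividing section depths by the linear shrinkage factor, and use the reversal as a marker only after calibrating it for this age.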